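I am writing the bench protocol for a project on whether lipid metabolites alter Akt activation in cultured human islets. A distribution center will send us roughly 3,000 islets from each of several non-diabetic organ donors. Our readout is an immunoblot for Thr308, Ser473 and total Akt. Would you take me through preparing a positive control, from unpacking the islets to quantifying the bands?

The usual first choice is insulin or IGF-1 by itself, yet either can leave Akt near baseline here. Distributed human islets are often resistant even when the donor was not diabetic. Chronic mTOR/S6K1 activity is partly responsible, acting on IRS proteins to disconnect the receptor from Akt. The key is therefore to quiet mTOR while you stimulate.

1. Rest the islets overnight at 37°C in CMRL-1066 containing 10% serum and about 5 mM glucose.
2. Pick 150 islets into 1 mL of the same medium for each condition. They need no starvation. Avoid lithium, which can prevent the rescue.
3. Prepare the intended control, 100 ng/mL IGF-1 plus MSDC-0160, an insulin sensitizer that activates AMPK and restrains mTOR. Initially use 10, 20 and 50 µM. Include vehicle, IGF-1 only and sensitizer only, with solvent matched.
4. Pretreat an extra combination sample with the PI3K inhibitor LY294002, which should erase any Akt increase.
5. Incubate for 90 minutes at 37°C.
6. Wash in cold buffer, sonicate in lysis buffer supplemented with phosphatase and protease inhibitors, and blot.
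7. For each site and donor, calculate (phospho-Akt/total Akt in the sample) ÷ (phospho-Akt/total Akt in vehicle). Retain the lowest dose at which the combination clearly surpasses vehicle and IGF-1 at both sites.
8. Confirm that phospho-S6 (Ser235/236) has decreased relative to total S6. Otherwise, adjust the sensitizer dose.

Run your metabolites in the presence and absence of IGF-1, and assess any suspected inhibitors against the restored signal. Rapamycin is a less suitable way to lift the feedback, since it reverses poorly and can inhibit mTORC2, which phosphorylates Ser473.

The evidence is thin and laboratories disagree, so measure the benefit in your own preparations. Include a starved sample given a brief IGF-1 pulse in the pilot. Should ligand alone work reproducibly, you can drop MSDC-0160.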